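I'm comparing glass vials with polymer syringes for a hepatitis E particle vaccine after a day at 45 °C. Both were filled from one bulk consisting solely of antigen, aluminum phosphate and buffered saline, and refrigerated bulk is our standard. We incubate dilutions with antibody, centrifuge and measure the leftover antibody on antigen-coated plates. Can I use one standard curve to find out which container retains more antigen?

Yes, use the one curve. Separate references become necessary when an ingredient such as thimerosal reaches the plate from the samples, is missing from the standard, and alters the maximum signal or slope. Your containers and standard all hold the same preservative-free formulation, so no such mismatch exists.

Run everything together with identical dilutions. Fit the bulk with a four-parameter logistic and apply its plateaus and slope to both sets of samples, checking the fit as usual. Using the midpoint concentrations, calculate 100 × bulk EC50/sample EC50 and compare the containers directly.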